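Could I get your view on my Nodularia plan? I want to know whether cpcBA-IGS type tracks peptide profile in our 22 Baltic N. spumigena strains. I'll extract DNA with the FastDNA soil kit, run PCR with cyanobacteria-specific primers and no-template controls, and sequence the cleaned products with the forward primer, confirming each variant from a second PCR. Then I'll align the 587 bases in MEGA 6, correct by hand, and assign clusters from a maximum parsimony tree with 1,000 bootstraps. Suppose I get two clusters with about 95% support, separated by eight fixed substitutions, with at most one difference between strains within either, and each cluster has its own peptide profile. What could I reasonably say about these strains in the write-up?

The obvious reading is that you have two cpcBA-IGS types, each with its own peptide profile. Could parsimony be creating a split that another method wouldn't find? That would take conflicting sites or long branches with repeated substitutions. Here, eight fixed differences in 587 bases amount to only about 1.4% divergence, with at most one difference within either group. You can see the split directly in the alignment, and neighbour-joining or likelihood would recover it too.

So the reading holds. You can write that these 22 Baltic strains form two well-supported cpcBA-IGS genotype clusters (about 95% bootstrap support), and that genotype corresponds to peptide profile throughout this collection.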